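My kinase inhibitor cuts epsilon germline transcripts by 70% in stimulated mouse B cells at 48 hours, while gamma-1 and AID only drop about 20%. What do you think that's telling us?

My best guess is that you're partially weakening IL-4/STAT6 signaling, and epsilon shows it first because it needs a stronger signal than gamma-1. The relative sparing of gamma-1 and AID argues against general toxicity, but doesn't yet establish an epsilon-specific role for your kinase.

I'd consider three explanations, in this order:

1. The IL-4 signal is weaker, through your target or off-target JAK inhibition. Measure phospho-STAT6 at 30 minutes and 24 hours, since a defect in sustained signaling is easy to miss. Extra IL-4 may partly rescue it.

2. You're affecting another input that epsilon particularly depends on. Candidates include reduced NFIL3, E2A or NF-kB activity, or increased repression by BCL6 or ID2. This becomes the favorite if STAT6 responses are intact. With IL-4 and anti-CD40, glucocorticoids in FBS also favor epsilon, apparently through NF-kB, so your drug could be blocking their contribution. If so, it should have less effect when their receptor is already blocked with a nontoxic dose of mifepristone.

3. The cells are responding more slowly. Epsilon can lag behind gamma-1, so a delay could look selective at one time point. Sampling at 24, 48 and 72 hours will show whether it catches up.

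The quickest check is to run Fcer2a (CD23), Socs1, Nfil3, Bcl6 and Id2 on your existing cDNA. If the first three all fall, that points toward STAT6.

The most informative new experiment is to titrate IL-4 from about 0.5 to 50 ng/mL, with and without inhibitor, and plot epsilon against gamma-1. If treated cells fall on the vehicle curve, the drug is mimicking less IL-4. If epsilon is lower at matched gamma-1, you have evidence for selectivity.

Then check IgE and IgG1 on day 4 with CellTrace Violet, comparing cells in the same division, because slower proliferation alone reduces IgE. Before crediting your kinase, reproduce the effect with an unrelated inhibitor or a genetic deletion. I wouldn't interpret the 20% drops unless they hold across mice, as that's only a third of a qPCR cycle.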